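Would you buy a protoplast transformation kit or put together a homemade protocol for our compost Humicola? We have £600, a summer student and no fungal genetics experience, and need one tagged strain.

I'd go homemade, copying a published Humicola insolens protocol and buying the enzyme. A kit mostly supplies cheap buffers and won't solve the hard part, which is getting good protoplasts from your isolate. First ask a nearby fungal lab for a hygromycin resistance plasmid carrying GFP under a fungal promoter, plus a day's training. I'm assuming you want a fluorescent strain, as tagging a particular gene is ambitious for one summer.

Allow roughly £150 for a wall-digesting enzyme such as VinoTaste Pro or Yatalase, £120 for hygromycin, £150 for media, PEG and filters, and the rest for plasmid preps and PCR. Get GM approval before the student arrives, and sequence the ITS, since compost isolates called Humicola include both thermophiles and mesophiles.

Spend the first fortnight finding the best growth temperature, testing hygromycin at 25 to 200 µg/mL on regeneration medium and practising digestion. Shake about a gram of overnight mycelium gently in 10 mL of 0.7 M KCl with 10 to 20 mg/mL enzyme at 30°C, checking every half hour for up to three hours. Young mycelium matters most. Filter, then wash in STC (1.2 M sorbitol, 10 mM Tris pH 7.5, 50 mM calcium chloride).

Mix about 10 million protoplasts in 200 µL with 5 to 10 µg of DNA and leave on ice for 20 minutes. Add 1 mL of 40% PEG 4000 in the same Tris and calcium, wait 15 minutes at room temperature, dilute with STC and plate on medium with 1 M sucrose. Overlay with hygromycin the next day. Always plate no-DNA controls with and without drug. Purify several colonies from single spores, check fluorescence against the parent and keep one that grows normally.

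If protoplasts regenerate but won't transform with good DNA, try mannitol or sucrose beside sorbitol in the STC and PEG solutions, since the sugar matters greatly in some fungi, though it may not in yours. If you have no regenerating protoplasts by week four, switch to Agrobacterium with a borrowed binary vector. If a collaborator offers to make the strain within budget, take that instead.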